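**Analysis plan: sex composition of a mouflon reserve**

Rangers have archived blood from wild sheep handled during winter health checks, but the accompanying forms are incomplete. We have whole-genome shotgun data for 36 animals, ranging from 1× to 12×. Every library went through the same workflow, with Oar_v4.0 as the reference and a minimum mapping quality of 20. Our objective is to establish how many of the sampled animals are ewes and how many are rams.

**Measurement.** Chromosomal read counts will be normalised by length. Each animal's 26 X-to-autosome ratios will yield a mean, Rx, and a 95% interval of Rx ± 1.96 × SD/√26.

**Calibration.** No animal will be classified until all values have been plotted. Even well-covered sheep genomes run low on this reference, at about 0.74 for females and 0.42 for males. Borrowing the human requirement of a lower bound above 0.80 would thus make the reserve appear almost devoid of ewes. If the plot shows two modes, we will find their centres with k-means (k = 2) and set two boundaries between the groups. A single mode will require known-sex controls.

**Assignment.** Provided both boundaries fit our gap, a lower bound above 0.65 will mean XX and an upper bound below 0.50 will mean XY. Remaining animals will be reported as unresolved.

**Verification.** These boundaries are provisional, so we will consult the surviving forms and confirm that the centres differ roughly twofold. Only animals outside both clusters will be investigated for mixtures or chromosomal abnormalities. A narrow interval near 0.74 supports an ordinary ewe.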